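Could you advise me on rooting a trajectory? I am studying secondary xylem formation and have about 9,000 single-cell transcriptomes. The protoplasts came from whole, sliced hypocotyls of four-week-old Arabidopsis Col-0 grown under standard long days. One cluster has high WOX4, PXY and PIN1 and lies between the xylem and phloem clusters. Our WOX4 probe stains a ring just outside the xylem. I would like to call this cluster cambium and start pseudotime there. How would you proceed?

Ray parenchyma can share WOX4, PXY and PIN1 expression with cambium. That matters in debarked woody stems, where most initials are lost and rays can pass for the origin, even by in situ hybridization. There, you would identify endpoints against microdissected ray, vessel and fiber transcriptomes before drawing arrows. Results differ among labs, so check for the problem if you ever move to trees.

Your normally grown Arabidopsis has no rays, and digesting whole hypocotyls keeps the cambium in the sample. Go ahead with your reading. You do not need microdissected references.

Label the cluster cambium and root the trajectory there. As routine checks, confirm that ANT and meristem gene sets are expressed around the root, and that the cluster is not defined by doublets or protoplasting stress. Fit the xylem and phloem branches separately. Secondary-wall genes should rise toward vessels, and phloem markers should rise along the other branch. Repeat the fit with several starting cells to check stability, and describe the order as inferred, since you have not traced lineages.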